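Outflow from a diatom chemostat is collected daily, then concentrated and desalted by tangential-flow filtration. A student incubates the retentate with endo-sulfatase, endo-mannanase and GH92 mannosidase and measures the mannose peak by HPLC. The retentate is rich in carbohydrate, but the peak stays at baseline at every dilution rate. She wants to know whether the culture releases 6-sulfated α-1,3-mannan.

1. What can she conclude?

The result is inconclusive. Filtration retains other polymers, and active enzymes can fail completely on unpurified exudate, whichever detector follows.

2. How should she prepare the outflow?

She should enrich the mannan by anion exchange, initially washing with 1.35 M NaCl and eluting with 2.5 M, then desalt and digest. Before reporting "not detected," she should confirm that spiked mannan responds equally in eluate and buffer.

3. Will the mannose peak then measure the polymer?

It will only if she adds an exo-acting mannose-6-sulfate sulfatase, because her three enzymes release mostly mannose-6-sulfate.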